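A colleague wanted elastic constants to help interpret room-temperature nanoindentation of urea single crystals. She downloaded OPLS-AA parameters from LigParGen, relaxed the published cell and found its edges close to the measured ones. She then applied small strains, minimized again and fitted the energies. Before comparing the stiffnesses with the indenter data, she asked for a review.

Accepting a model because its relaxed cell fits is customary, but minimization cannot show whether the lattice withstands thermal motion. At room temperature, expect LigParGen urea to lose crystallinity altogether and become a dense amorphous solid, so these stiffnesses would describe a structure the model cannot keep. Its molecule-specific charges are far stronger than those of tabulated OPLS-AA, making it a separate force field in practice. They are the suspected cause, though their effect has not been isolated.

She should hold a roughly 5 × 5 × 5 periodic supercell at 300 K and 1 bar for at least 10 ns, letting each axis adjust separately, alongside a tabulated OPLS-AA control. A pass requires the experimental packing, with a and b sharing a mean. Ordered molecules with persistently unequal a and b indicate distortion, while jumbled, motionless ones indicate collapse. Checking cohesive energy is no shortcut, since the collapsed solid can match the sublimation enthalpy.

She should then repeat the strain calculations with a model that passes, and report where its charges came from.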